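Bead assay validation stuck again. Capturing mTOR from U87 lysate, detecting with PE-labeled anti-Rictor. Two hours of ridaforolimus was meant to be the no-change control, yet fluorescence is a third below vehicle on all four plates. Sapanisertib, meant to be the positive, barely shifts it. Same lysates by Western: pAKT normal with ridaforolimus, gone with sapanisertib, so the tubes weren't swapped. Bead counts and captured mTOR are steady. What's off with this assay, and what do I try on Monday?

Your controls are probably the problem. Sapanisertib inhibits mTOR without removing Rictor, so little change is expected. Rapalogs recruit FKBP12 to mTOR and can lower Rictor recovery within two hours, so the ridaforolimus drop may well be real. Normal pAKT doesn't rule that out, since it reflects signaling in cells, while your beads measure complexes that survive lysis. The mechanism is unsettled, and epitope masking can mimic loss, so confirm it in U87.

On Monday:

1. Treat vehicle lysate with 1% Triton as your disruption control, keeping other samples in 0.3% CHAPS. Use sapanisertib as the no-change control.
2. Immunoprecipitate Rictor from your existing lysates and blot for mTOR, normalizing to precipitated Rictor. Aim for four biological replicates, since one blot can miss a change this size. A matching drop supports real loss of recoverable complex.
3. Spike ridaforolimus plus FKBP12 into vehicle lysate. If signal falls, try a capture antibody binding away from the FRB domain.
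4. Start a 0.5, 2, 6 and 24 hour ridaforolimus course. An early drop suggests weakened complexes, while progressive later loss supports blocked mTORC2 assembly.

If results remain ambiguous, validate with Rictor knockdown.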